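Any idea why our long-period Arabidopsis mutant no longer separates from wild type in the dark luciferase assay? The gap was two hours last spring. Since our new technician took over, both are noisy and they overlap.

Most likely something in the seedling setup changed at the handover. Since the wild type has become noisy too, I suspect the two hours are still there but the period estimates are now too poor to show them.

My first suspect is the transfer into the assay plates, because so much of it never gets written down. Squeezed hypocotyls, dried roots or a different seedling age can all weaken rhythms. Ask whether plates are now loaded ahead, since extra light/dark cycles in the wells can damp rhythms in darkness and scatter the periods. Lift seedlings gently under the cotyledons, transfer late in the light period and record from that dusk. Fix the age, medium volume and seal for both genotypes.

Next is sucrose. Arabidopsis rhythms damp quickly in darkness without it, and a new person may be following the lab's standard sugar-free or 1% recipe. Make a fresh batch at last spring's concentration, typically 2 to 3%. Third is old or late-added luciferin, so use a fresh stock, applied on the growth plates about a day before recording. After that come irregular entrainment and stray light. Check the cabinet timer, give about a week of 12:12 before transfer, and start darkness at the same time each run.

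The quickest clue is to put the old and new raw traces side by side and analyse them with identical settings, counting failed fits too. Very uneven wells, with some nearly dead, suggest handling. A decent first peak followed by flattening suggests sucrose or, especially with late peaks, longer in the wells. Uniformly dim but rhythmic traces suggest luciferin or changed reader settings, and scattered first peaks suggest entrainment. Jumps shared by every well point to the instrument or room.

Then have the technician and someone experienced each set up half a plate from the same seedlings and fresh reagents, with 24 of each genotype per person. Present it as a check of the protocol, and note every difference as you go. If only one half separates, it's technique, and if both do, it was the reagents or schedule. If neither does, log the assay temperature, go back to last spring's seed and genotype the mutant.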